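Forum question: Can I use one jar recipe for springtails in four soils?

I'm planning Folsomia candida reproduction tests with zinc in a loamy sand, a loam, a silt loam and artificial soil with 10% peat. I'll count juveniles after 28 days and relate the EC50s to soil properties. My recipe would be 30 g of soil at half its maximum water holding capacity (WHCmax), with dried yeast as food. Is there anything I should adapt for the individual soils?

Best answer: Adapt the water. Half of WHCmax produces different suctions in soils with different pores, so an apparent texture effect could partly reflect water availability.

Pack each soil as in your jars and measure dry bulk density and retention, in triplicate, from pF 0 to at least 2.5. Fit a van Genuchten curve and choose one suction for all four. The gravimetric target is the volumetric content there, times water density, over dry bulk density. Include existing moisture and zinc solution when wetting each jar.

I would try pF 1.6 (−40 hPa) first. It corresponds to about 55% of WHCmax in your artificial soil and can mean 65–80% in natural ones. It gives valid controls with the earthworm Eisenia fetida, although better reproduction than at 60% hasn't been demonstrated. Its suitability for springtails isn't established, and your loamy sand could be nearly saturated, so watch aeration.

Run untreated jars first. If every soil meets your validity criteria, use pF 1.6. Otherwise, check aeration, compaction and pH, and pilot a slightly drier suction shared by all four.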